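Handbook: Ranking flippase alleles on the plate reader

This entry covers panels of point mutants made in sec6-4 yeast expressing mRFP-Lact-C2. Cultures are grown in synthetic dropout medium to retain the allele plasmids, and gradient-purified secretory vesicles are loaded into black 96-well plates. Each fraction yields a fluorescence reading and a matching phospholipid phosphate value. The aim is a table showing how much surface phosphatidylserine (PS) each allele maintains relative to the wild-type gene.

1. Include a probe-expressing sec6-4 cho1Δ culture, with empty vector, in every batch. Its vesicles lack PS yet still fluoresce, which buffer wells cannot account for.
2. Grow the whole panel in one medium with 1 mM ethanolamine. The cho1Δ cells need the supplement, and the background changes with medium.
3. Read all samples at one gain and divide by phospholipid phosphate, so that vesicle yield drops out.
4. Score each allele as (allele − cho1Δ) / (wild type − cho1Δ). This step matters most. In synthetic medium, background can approach two-thirds of the wild-type reading, so a plain ratio can make complete loss of exposed PS look mild. That size rests on limited evidence, so use your measured value.
5. Calculate uncertainty across independent preparations, because subtraction magnifies error and replicate wells miss culture variation.
6. Test each allele against both controls. Enter "no detectable exposed PS" for those matching cho1Δ, and leave the batch unscored if the controls overlap.
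7. Label the scores as estimates, since equal background across strains and a linear response are unproven.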